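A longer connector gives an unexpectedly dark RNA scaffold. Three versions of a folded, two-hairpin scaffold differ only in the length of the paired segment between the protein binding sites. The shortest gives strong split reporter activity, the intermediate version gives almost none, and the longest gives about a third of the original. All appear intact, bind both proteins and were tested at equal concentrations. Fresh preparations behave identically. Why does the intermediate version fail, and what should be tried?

The intermediate connector most likely puts the two proteins on opposite faces of the helix, where the reporter halves cannot meet. Each added base pair of RNA duplex contributes about 33 degrees of rotation as well as 0.28 nm of length, so five or six pairs turn one site through half a circle. A full turn of about 11 pairs restores the orientation but adds 3 nm, which would explain the partial recovery in the longest version. Check whether your length differences roughly fit that pattern, counting base pairs in the predicted fold. If the added nucleotides supply both strands, halve their number first, so that roughly 10 make a half turn and 20 a full turn, depending on junction geometry.

The next possibility is that the intermediate connector favours a different fold or junction stacking arrangement that preserves both hairpins but changes their positions. Less likely, the proteins each bind but obstruct one another. If you tested them separately, add both in a gel shift and look for the doubly bound complex.

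The most informative experiment is a length series in steps of two base pairs, from slightly below the shortest version to a full turn beyond it. Keep the hairpins and junction sequences fixed, and check the predicted folds before ordering. Include a second intermediate construct with the same length but a different connector sequence. Peaks about 11 pairs apart, with both intermediates dark, support helical phasing. Rescue by the new sequence points to misfolding, and you can simply use that replacement. Compare them at an RNA concentration below that of the proteins, because excess scaffold separates the halves onto different molecules.

If you just need a bright scaffold, keep the shortest and try one or two pairs either side. If you need more room, do the same around the longest, since extra distance in phase usually costs less signal than the wrong angle. If you need the intermediate spacing, add two to four unpaired nucleotides at one junction so it can swivel, probably at some cost in peak signal. Leave lengthening the flexible protein linkers to about 15 to 20 residues until last, as it is unlikely to rescue sites that face away from each other.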